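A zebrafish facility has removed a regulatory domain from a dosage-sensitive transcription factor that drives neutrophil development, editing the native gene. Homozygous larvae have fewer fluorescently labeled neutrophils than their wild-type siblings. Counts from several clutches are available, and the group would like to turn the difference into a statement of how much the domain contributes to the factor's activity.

Neutrophil counts reflect total factor activity. As a rough model, write that activity as A = aR, where a is activity per molecule and R is abundance, both relative to wild type. The question concerns a, so the counts address it directly only when R is near one.

If the domain also restrains its own gene, deletion lowers a while raising R. A hypothetical protein with a = 0.3 at R = 2.5 gives A = 0.75. The larvae could be plainly abnormal while hiding most of the loss.

Removing one copy lowers R. Therefore, cross deletion carriers with null carriers from the beginning, and raise homozygotes in parallel. Stain stage-matched cells for a retained epitope, and calculate R = (mutant − null)/(wild type − null) from geometric mean fluorescence. Count neutrophils in both mutant genotypes, but base the main wild-type comparison on the one nearest R = 1. If deletion-over-null fish undershoot, compare them with null heterozygotes too. If they overshoot, the defect may remain understated.

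This reasoning rests on one mouse factor, so let protein measurements establish whether it applies in fish.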